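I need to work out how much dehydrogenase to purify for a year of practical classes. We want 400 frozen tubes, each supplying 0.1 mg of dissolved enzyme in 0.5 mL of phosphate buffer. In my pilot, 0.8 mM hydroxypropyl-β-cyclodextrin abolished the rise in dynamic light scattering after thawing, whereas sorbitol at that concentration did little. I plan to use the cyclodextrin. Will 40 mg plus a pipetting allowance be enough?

A quick answer of 40 mg assumes complete recovery and could leave your classes with almost no dissolved enzyme. Aggregates form before recording begins, and the largest dominate scattering. An additive that only halts their growth abolishes the rise without rescuing protein. Your dose might help, but you have yet to measure that.

First, inspect the earliest radii. A stationary population near a micron means aggregates were already present.

Next, freeze both additives in the intended tubes, from 0.1 mM to roughly 100 mM for cyclodextrin and a few hundred millimolar for sorbitol, with an additive-free control. Keep sorbitol in contention, because recovery can reverse a scattering ranking.

Thaw and ultracentrifuge, since a benchtop spin may remove less. Calculate loss as 1 − A/A₀, using supernatant protein absorbance for A and never-frozen enzyme for A₀. Select an additive and dose giving zero loss.

Only then budget 40 mg divided by the measured A/A₀, plus your allowance. Check folding by circular dichroism and assay a thawed tube, because soluble enzyme can still be inactive.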